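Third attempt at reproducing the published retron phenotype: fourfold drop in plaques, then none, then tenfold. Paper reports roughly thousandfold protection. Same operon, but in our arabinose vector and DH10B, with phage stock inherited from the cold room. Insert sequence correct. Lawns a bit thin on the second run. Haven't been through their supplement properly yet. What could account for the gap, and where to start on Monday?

I'd suspect expression first. Retrons need the right balance of RNA, reverse transcriptase and effector, and changing the promoter can upset it. Next come the phage, which could be mislabeled, mixed or an escape variant, and then the host.

1. Read the supplement before setting anything up. Compare promoter, copy number, strain, medium, temperature and insert boundaries, especially whether you have the whole noncoding RNA. If their thousandfold refers to phage yield in liquid, match that assay, since plaque counts can show a smaller effect.
2. On Monday, streak the phage for single plaques and freshly transform your construct and empty vector into DH10B and the paper's host. Then grow stocks from three plaques and confirm their identity by PCR or sequencing.
3. Test 0, 0.002, 0.02 and 0.2% arabinose in both the culture and the agar, without glucose. Spot tenfold phage dilutions on lawns made at matched OD, and record plaque size too.
4. Include uninfected lawns. Thinning with rising arabinose suggests toxicity, which could explain run two and select for inactive constructs. If so, induce less and keep starters in 0.2% glucose.

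Whichever change restores protection points to the cause. If none does, request the authors' plasmid, strain and phage, reproduce their result, and swap in your components one at a time. I wouldn't doubt the paper until that exact setup fails.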